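Picture a bright fluorescent ring around a nucleus. It is made of lamin, a protein that normally assembles into a mesh there. Yet a mutant that assembles badly can draw the same ring, because its lipid anchor fastens it to the membrane anyway.

Now picture a binding test in which a fragment of the protein Alix pulls down its viral partner, Gag. Break one of their two contacts and the test remains positive, since the second suffices. Both observations report success without saying what achieved it.

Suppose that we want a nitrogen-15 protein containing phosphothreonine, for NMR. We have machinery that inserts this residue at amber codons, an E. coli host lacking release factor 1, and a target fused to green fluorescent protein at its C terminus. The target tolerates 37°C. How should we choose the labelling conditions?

Choosing the brightest culture would again reward an outcome that can arise in two ways. Fluorescence is our ring or pull-down, and near-cognate tRNAs are our anchor or spare contact, carrying ribosomes through amber with ordinary amino acids. We could select conditions that make mostly unmodified protein.

For phosphoserine, this is known. In ΔserB hosts without release factor 1, dense transfer into minimal medium gives good yields with up to 90% lacking phosphate, whereas low-density, warm expression restores fidelity. For phosphothreonine it is a suspicion, and since we cannot simply remove those tRNAs, we must examine the product. Pilot both methods unlabelled. For the low-density version, dilute 1:100 into complete medium, induce at OD600 0.6–0.8, and try 25, 30 and 37°C. Rank the purified samples by their Phos-tag shift against an unphosphorylated control, label under the best conditions, and confirm by mass spectrometry.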